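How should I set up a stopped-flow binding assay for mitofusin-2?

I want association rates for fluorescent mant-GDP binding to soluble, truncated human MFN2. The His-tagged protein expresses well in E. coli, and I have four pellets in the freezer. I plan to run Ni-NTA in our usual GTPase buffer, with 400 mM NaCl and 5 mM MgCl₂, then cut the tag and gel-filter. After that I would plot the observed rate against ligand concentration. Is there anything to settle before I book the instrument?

Best answer: Change the purification first. In that buffer, MFN2 holds on to bacterial nucleotide and comes out mostly dimeric. It releases GDP roughly ten times more slowly than MFN1, and its dimers outlast hydrolysis, slowing exchange further. Your traces could therefore report the old nucleotide leaving when you meant to measure the new one binding.

What matters most is using very high salt and no magnesium until the final column. Magnesium generally stabilizes bound nucleotide, while salt probably loosens the dimer's salt bridges. Work at 4 °C and pH 7.5, with 2.5 mM β-mercaptoethanol in the first four steps.

1. Break the cells in 50 mM HEPES, 1 M NaCl, 30 mM imidazole, 1 mM PMSF and 1 µM DNase I.
2. Load the cleared lysate on Ni-NTA and wash with 20 mM HEPES, 1 M NaCl and 30 mM imidazole. Raise imidazole to 300 mM to elute.
3. Add your protease and dialyze overnight against 20 mM HEPES and 800 mM NaCl.
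4. Remove the protease, reload on Ni-NTA in dialysis buffer, and collect the cleaved protein with wash buffer.
5. Gel-filter into 20 mM HEPES, 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT.

Before collecting traces, denature a sample and look for GDP and GTP by ion-pair reversed-phase HPLC at 254 nm. Also confirm a mass near 50 kDa by gel filtration with light scattering. You need both checks because a monomer can still hold GDP. If nucleotide remains, longer high-salt washing and dialysis are sensible, though untested.

To check function, leave 50 µM protein with 500 µM nucleotide for two hours at room temperature. GTP should give dimers, whereas GDP should leave monomers.

Support for this recipe is limited to one human construct and its point mutants. The effects of salt and magnesium have not been separated, so make both changes.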